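A quick reader of a blood profile would call every CD45-positive cell a white cell. Some circulating tumor cells also bear this protein, however, probably borrowed from white-cell vesicles. They are thrown out with the white cells, particularly in advanced cancer, and the tumor count comes out low.

In *Listeria* typing, a PCR band pattern stands for serotype 1/2b. Certain strains of other serotypes produce it after losing or acquiring genes, which inflates the 1/2b tally. The mechanisms differ, but each rule assigns outsiders to the group that supposedly owns the marker.

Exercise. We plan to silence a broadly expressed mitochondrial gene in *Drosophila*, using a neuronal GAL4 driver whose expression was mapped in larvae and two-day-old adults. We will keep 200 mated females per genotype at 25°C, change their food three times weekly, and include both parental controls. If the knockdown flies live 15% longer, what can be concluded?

Solution. The driver's pattern is known for a short period and assumed for a long one. Beyond the range in which a label was checked, additional populations may share it and be counted under its name. The driver corresponds to CD45 or the bands, and older flies to advanced disease or unusual strains. Any spread would exaggerate the neuronal contribution. Neither parental control would expose it, because neither has both driver and hairpin.

For this driver, spread is only a suspicion, but it has a precedent. In *C. elegans*, "neuronal" *rab-3* transgenes can express in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. A lifespan effect there means neurons, intestine or both until aged animals are checked. The worm's tissue and timing need not carry over to flies. Survey the whole fly with a reporter in early, middle and late life, measure knockdown outside the nervous system, and silence the gene separately in any tissue implicated. Meanwhile, conclude only that knockdown in driver-expressing cells extends life.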